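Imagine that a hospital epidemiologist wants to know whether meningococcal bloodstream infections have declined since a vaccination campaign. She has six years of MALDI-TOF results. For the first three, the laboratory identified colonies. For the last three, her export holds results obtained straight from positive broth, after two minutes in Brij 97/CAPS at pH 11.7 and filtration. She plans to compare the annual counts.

Notice that the preparation changed halfway through. That buffer reportedly lyses Neisseria meningitidis, which is then lost during filtering, so missed identifications could masquerade as vaccine benefit. Even thick-walled Cutibacterium acnes can disappear this way, which is why tolerance must be tested for each species. She should recount all six years from subculture identifications, including bottles with no direct result. Evidence for the loss is limited and varies between laboratories, so check locally: compare direct and colony results for meningococcal bottles alone, because overall agreement can conceal one failing species.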